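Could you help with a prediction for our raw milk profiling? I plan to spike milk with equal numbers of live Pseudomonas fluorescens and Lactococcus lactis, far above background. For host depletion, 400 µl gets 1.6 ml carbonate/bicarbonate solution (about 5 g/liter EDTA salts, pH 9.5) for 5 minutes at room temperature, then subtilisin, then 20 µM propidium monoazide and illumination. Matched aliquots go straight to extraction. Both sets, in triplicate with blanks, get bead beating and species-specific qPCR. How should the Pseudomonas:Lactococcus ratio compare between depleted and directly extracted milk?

Expect a lower Pseudomonas:Lactococcus ratio in the depleted milk, possibly much lower, although the size of the drop has to be measured.

Propidium monoazide spares a bacterium only while its envelope excludes the dye, so the question is whether both species survive the treatment equally well. Pseudomonads are particularly sensitive to EDTA, which strips the magnesium and calcium holding their outer membrane together. Alkaline pH adds to the injury and can make the inner membrane leaky too. Lactococcus has a thick wall and no outer membrane, and should hold up better.

Could the milk's calcium soak up the EDTA? After mixing, you have roughly 10 mM EDTA against roughly 7 mM calcium and magnesium, so some chelator should remain free. Five minutes is enough for outer membrane damage, and the subtilisin step gives injured cells more time to deteriorate. Those that lyse or admit the dye will lose their qPCR signal. Bead beating cannot restore it, and the directly extracted aliquots suffer no equivalent loss.

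Calculate each species' recovery against its direct aliquot, since even the direct ratio may differ from 1:1. Add a treated set without dye and a dye-only set, and plate before and after treatment, to see where the loss occurs. If Pseudomonas recovery is clearly worse, use gentler depletion or direct extraction for profiling, or you will underestimate a major spoilage organism.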